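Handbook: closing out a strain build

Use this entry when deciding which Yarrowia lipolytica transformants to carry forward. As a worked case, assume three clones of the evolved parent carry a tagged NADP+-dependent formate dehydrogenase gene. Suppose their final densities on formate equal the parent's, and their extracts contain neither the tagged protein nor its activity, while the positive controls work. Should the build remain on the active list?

1. Read the expression results before the growth results. When this enzyme is present and active, oxidative stress can cancel its growth advantage, as it does in one evolved Yarrowia lineage on formate. Such clones merit an antioxidant retest alongside the parent. Here there is no enzyme, so equal growth means just what it appears to mean.

2. Record the build as an expression failure, with no further growth tests. An antioxidant cannot reveal the benefit of an absent protein, and the label stops others from concluding that the enzyme itself is useless.

3. Sequence the promoter, coding region and integration junctions. A defect in any of these may show what needs fixing.

4. Put a reactive oxygen species check on the work sheet for any replacement that does express. Laboratories have reached different answers on whether more NADPH increases or decreases these species, so each working strain needs its own reading.

5. Take these clones off the active list, since they supply no new activity. Rebuild the cassette if the project still needs the enzyme, and otherwise drop it.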